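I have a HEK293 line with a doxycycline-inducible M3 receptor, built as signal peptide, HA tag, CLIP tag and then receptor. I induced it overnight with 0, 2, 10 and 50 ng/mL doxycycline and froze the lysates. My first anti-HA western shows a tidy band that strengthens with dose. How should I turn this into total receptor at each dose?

Reblot those lysates with an anti-SNAP antiserum that recognizes CLIP. Even after denaturation, anti-HA can miss the mature, N-glycosylated form, so your tidy band may represent a minority of the receptor.

Include parental cells and cells given about 6 µM tunicamycin throughout induction. On the new blot, receptor bands should be absent from parental cells, and tunicamycin should replace the slower, mature band with a faster one. Subtract background, then calculate (mature + immature) / loading signal for each dose.

Evidence for this blind spot is limited, so compare both antibodies on identical lysates.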